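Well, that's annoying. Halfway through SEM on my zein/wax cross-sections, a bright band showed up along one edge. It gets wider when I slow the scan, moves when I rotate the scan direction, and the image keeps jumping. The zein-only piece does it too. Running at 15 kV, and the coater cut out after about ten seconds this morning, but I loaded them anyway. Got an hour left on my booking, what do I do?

That's almost certainly charging from the interrupted coating. Slower scans deposit more charge per spot, and a real wax layer wouldn't move with scan direction or appear in plain zein.

Spend five minutes trying 1.5 to 2 kV, a small spot size and a working distance around 5 to 8 mm. Move to a fresh area and use fast scans with 16 to 32 frames averaged. If the band disappears and the image holds still, carry on. Meanwhile, have someone check whether the coater works.

If it's still charging and you can coat, unload now. Run carbon or copper tape from the stub to just below each fracture face, then sputter about 10 nm of gold or gold/palladium with those faces towards the target. Use short bursts to keep the wax cool, and skip conductive paint, which won't dry in time. Allow 20 to 25 minutes including pumping, then image at 3 to 5 kV, since 15 kV can damage the wax.

Without a coater, add the tape and image close to it at low voltage, or use low vacuum mode if available, starting around 50 Pa and 10 kV.

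Do your most important sample and the control first, focusing just beside each area you want to capture. Any uncooperative pieces can wait in a desiccator for recoating.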